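Red fluorescent cells can lie deep in mouse skin even when the genetic label, Lrig1-CreER, is supposed to mark only upper-layer fibroblasts. Efficient induction reaches further, possibly through weak expression or later mixing. Anyone trusting the label's reputation might announce that a treatment had made cells migrate.

I mention this because a tag that seems exclusive under some conditions can cover strangers under others, which brings me to your plan.

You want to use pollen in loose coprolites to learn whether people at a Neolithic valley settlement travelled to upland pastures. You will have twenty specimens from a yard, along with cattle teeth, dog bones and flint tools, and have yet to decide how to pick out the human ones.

You will probably reach for sterols and bile acids. That would be your red label, and dog droppings could be your deep cells. Pollen swallowed by a roaming dog would then become a human journey. The resemblance is only one of logic, and the evidence is slim, but lipid-identified human coprolites can be rich in dog DNA.

However clean the profile, please confirm the producer of every piece you intend to use. Before pollen processing, reserve 0.25 g of the interior for 2–4 million shotgun reads. Compare dog and human counts against blanks and yard sediment, and look for short, damaged fragments. Call dog-dominated pieces possibly canine, and infer travel only where lipids and DNA both point to a person.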